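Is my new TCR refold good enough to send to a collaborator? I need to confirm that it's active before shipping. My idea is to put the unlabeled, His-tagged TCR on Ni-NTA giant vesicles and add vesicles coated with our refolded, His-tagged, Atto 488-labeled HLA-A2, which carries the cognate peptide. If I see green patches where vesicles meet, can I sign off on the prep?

Green patches are the usual test, but even dead TCR could pass, since HLA-A2 prepared like yours accumulates between its own vesicles. Aggregated protein might bridge them, or weak attractions might add up between aligned molecules.

Image HLA-A2 alone at your working density, dividing contact intensity by the sum of both free membranes. A value above both CD58-only vesicles and a lipid dye means self-binding. If so, put red lipid in the TCR vesicles and score only red-green contacts. Ship the prep if their enrichment clearly beats that with red, TCR-free partners.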